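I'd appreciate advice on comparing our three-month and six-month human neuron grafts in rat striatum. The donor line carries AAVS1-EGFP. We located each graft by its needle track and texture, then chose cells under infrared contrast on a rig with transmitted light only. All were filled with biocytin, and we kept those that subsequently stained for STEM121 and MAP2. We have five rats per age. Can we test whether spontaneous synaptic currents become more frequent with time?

Yes, and the ordinary comparison will do. Age comparisons can mislead when fluorescence guides the pipette, because maturing neurons may turn off their transgene and disappear from the older sample. You selected cells by transmitted light and identified them by staining. EGFP had no say in which neurons entered either group, so its loss could not have filtered your data.

Apply the same recording quality criteria at both ages. Have someone unaware of graft age detect events in equal lengths of trace, using a common threshold and holding potential. Keep cells with no events, since dropping them would inflate the frequency.

For each rat, calculate the mean event frequency and the share of neurons with any events. Compare the five younger rats with the five older ones, and give the difference with a confidence interval. Cells from one animal are not independent replicates.

Describe your selection procedure in the methods. An increase would support growing synaptic input to the grafted neurons, although identifying its source would take a separate experiment.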